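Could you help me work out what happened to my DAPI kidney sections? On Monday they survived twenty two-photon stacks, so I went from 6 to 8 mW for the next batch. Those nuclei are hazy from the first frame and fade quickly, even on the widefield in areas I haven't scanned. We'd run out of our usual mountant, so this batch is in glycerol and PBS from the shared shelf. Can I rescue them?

Probably, yes. My best bet is the mountant, since plain glycerol and PBS has no antifade. Haze from the first frame and fading in unscanned areas rule out the extra 2 mW as the main cause.

I would remount one slide first:

- Remove any sealant and soak in PBS until the coverslip slides off, without prising it.
- Wash three times for 5 minutes in fresh PBS.
- Restain with 1 µg/mL DAPI for 10 minutes, or 30 for thick sections, and wash again.
- Drain well and mount in your usual medium, or borrow Vectashield or ProLong Gold. Let ProLong cure for 24 hours.

If you can't borrow any, use 0.5% n-propyl gallate in 90% glycerol with 20 mM Tris at pH 8.

Compare a fresh field with an untouched slide from the same batch at identical widefield settings. Crisp, stable nuclei mean you can remount the rest. If they are stable but still hazy, wash longer to remove free dye and check for a doubled coverslip. Persistently smeared outlines suggest poor fixation, which would mean returning to better-fixed tissue.

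Keep the remaining slides dark at 4 °C meanwhile. Restart at 6 mW, and find your fields by transmitted light, since the widefield lamp bleaches DAPI quickly.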